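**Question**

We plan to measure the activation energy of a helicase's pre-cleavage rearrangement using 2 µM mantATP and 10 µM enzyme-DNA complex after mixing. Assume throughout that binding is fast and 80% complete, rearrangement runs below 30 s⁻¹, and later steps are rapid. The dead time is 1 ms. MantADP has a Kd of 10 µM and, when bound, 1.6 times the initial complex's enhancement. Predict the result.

**Model answer**

Losing the step in the dead time is no concern, since its half-time exceeds 20 ms. However, one observable spans consecutive events, and a later event can undo an earlier one's contribution. Similarly, averaging reaction times after a learned sequence changes probably understates the disruption, because adaptation gets included.

Here release follows rearrangement immediately, and half the product ends up free and dim. The slow amplitude is about 0.5 × 1.6 − 0.8 = 0. The step will seem absent, leaving no reliable rates for an Arrhenius plot.

We should choose a fast-binding, cleavable analog whose diphosphate Kd is well under 10 µM at every temperature, aiming for about 1 µM. Because cleavage will share the rate of a step that limits it, we should also test ATPγS carrying that label. A slow phase without appreciable hydrolysis would support assigning the barrier to a step before cleavage.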